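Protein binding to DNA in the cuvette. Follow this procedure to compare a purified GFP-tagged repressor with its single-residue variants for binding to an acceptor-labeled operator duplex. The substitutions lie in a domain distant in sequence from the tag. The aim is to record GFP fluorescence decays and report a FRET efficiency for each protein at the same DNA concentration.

Each decay reflects the donor's intrinsic decay rate plus any transfer to the acceptor, and the two must be separated.

1. Record each protein without labeled DNA in the same session. A variant's starting lifetime can differ from wild type's by as much as FRET would change it.
2. Add the duplex and record again at unchanged settings, so that the readings are comparable.
3. Compute E = 1 − (lifetime after)/(lifetime before), using amplitude-weighted values. Substituting wild type's starting value can obscure or overstate binding, so report every protein against its own.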